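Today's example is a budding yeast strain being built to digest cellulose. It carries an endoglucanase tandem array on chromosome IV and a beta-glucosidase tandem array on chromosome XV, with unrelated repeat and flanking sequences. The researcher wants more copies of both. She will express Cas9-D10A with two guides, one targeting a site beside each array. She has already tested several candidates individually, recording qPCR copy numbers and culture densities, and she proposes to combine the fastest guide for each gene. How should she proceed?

An array gains copies when a replication fork breaks at a nearby nick and restarts out of register among that array's repeats. So when you see two guides, ask which array each one acts on.

If they nick opposite flanks of the same array, their solo rates are a poor guide to the result. Two strong nicks can be less than additive or fail, and you would pair a strong one with a moderate or weak one. That advice rests on few pairs, and its mechanism is unsettled.

Now look at her targets. They lie on different chromosomes, beside unrelated arrays. Each array receives one nick, so neither is caught between two. Her proposal is right, and deliberately choosing a weaker guide would simply be expected to slow one array down.

Here is how she carries it out. First, she counts generations in each solo culture by summing log2(final density / initial density) across passages. She calculates each rate as (final copies − initial copies) / generations and picks the fastest guide for each array. Those rates should come from the actual constructs, because position affects a guide's performance and software scores are a poor substitute.

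Next, she expresses the two winners together. She induces at least three replicate cultures for about three days, alongside a no-guide control, and records density at every passage. She measures each gene by qPCR against a single-copy reference and calculates a separate rate for each array. This also shows whether expressing two guides has slowed either one. She needs no synergy ratio, because the two rates describe different arrays.

Finally, she stops induction, isolates clones and confirms with long reads that the added copies lie in tandem. She chooses among those clones by how well they digest cellulose, since enzyme output can peak before copy number does.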